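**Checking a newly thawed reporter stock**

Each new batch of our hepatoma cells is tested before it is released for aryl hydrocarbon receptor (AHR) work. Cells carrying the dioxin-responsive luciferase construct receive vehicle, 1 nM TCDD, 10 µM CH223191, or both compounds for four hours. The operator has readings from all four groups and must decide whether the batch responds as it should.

Expect strong inhibition and apply the usual acceptance limits.

1. Confirm the agonist, because blockade depends on the ligand. SU5416 at 100 nM can largely escape 10 µM CH223191 in these assays while remaining AHR-dependent, so it calls for separate calibration and genetic testing. This plate uses TCDD, which is sensitive.
2. Calculate (combination − antagonist alone) / (TCDD alone − vehicle) to remove background. Results with this antagonist are mixed between labs, so check against our previous batches.
3. Release the cells if induction and inhibition are normal. Otherwise, troubleshoot, because TCDD should be blocked.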